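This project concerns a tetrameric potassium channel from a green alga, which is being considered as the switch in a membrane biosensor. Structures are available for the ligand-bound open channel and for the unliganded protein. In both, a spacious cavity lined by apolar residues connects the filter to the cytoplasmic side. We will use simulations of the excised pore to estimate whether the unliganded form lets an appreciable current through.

All primary measurements will use an unrestrained protein. Fixing the backbone would preserve the experimental shape but could greatly overstate leakage, because the cavity may dewet only when its helices pack closer and rotate apolar groups inward.

Each structure will undergo minimization, 50 ns of backbone-restrained hydration, and at least 200 ns of fully released, field-free relaxation. Relaxation will end when cavity water number, opposing Cα distances, lining side-chain orientations and hinge hydrogen bonding are stable. Six unrestrained 1 µs replicas will follow at 300 mV in 1 M KCl (E = V/Lz, for box height Lz). Net crossings N over time t will yield I = Ne/t.

Classification as non-conducting will require substantial reductions in both water and current against the open reference. Any contraction must be limited, replicated, specific to the unliganded pore and free of subunit separation or lipid penetration. Hydration will be rechecked at 150 mV and 0.15 M salt. Because precedent is narrow, we will also run restrained comparisons and report starting and relaxed conformations individually.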